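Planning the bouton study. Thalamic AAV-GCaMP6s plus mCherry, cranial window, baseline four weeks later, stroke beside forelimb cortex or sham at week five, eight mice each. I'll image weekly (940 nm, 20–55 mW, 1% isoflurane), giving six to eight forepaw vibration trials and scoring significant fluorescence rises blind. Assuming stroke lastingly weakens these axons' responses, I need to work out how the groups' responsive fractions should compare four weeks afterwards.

Four weeks after surgery, the stroke group should have a smaller fraction of responsive boutons than the sham group. Shams should stay near their own baseline, while stroke mice should remain below theirs.

A bouton counts as responsive when its fluorescence rise on forepaw vibration clears a statistical threshold. If stroke lastingly weakens those responses, the calcium transients will be smaller or less reliable across the six to eight trials, and boutons that used to pass narrowly will now fail. Strong responders may still pass with reduced amplitude. The size of the gap therefore depends on how much weakening occurs and how many boutons started near threshold, so I can predict its direction but not a percentage.

Could brightness drifting over the weeks change that comparison? Expression may still be creeping up, and bleaching or a clouding window could lower the signal-to-noise ratio. To erase or mimic the stroke effect, though, the drift would have to differ substantially between groups. Both have the same virus, expression time, window age, imaging schedule and anaesthesia, so ordinary drift appears in the shams too. Expression has had four weeks to build before baseline, weekly sessions leave time for bleached protein to be replaced, and scoring rises relative to resting fluorescence removes much of any simple brightness change. Acute swelling from the stroke should have largely settled by four weeks, and mCherry shows independently of activity whether the boutons are still clearly visible. Drift is therefore unlikely to alter the outcome.

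I will calculate the responsive fraction for each mouse, express it relative to that mouse's baseline, and compare the eight stroke mice with the eight shams. The expected result at week nine is a clear ordering, with stroke below sham.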